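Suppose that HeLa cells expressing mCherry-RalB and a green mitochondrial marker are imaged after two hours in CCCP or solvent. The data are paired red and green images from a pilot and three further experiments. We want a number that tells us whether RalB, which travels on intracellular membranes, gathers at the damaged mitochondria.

A quick overlap score could report no recruitment when plenty has occurred. A vesicle that stops beside a mitochondrion lights pixels outside its mask. Dividing by a surrounding ring can even turn that gain into a decrease.

If line profiles under either treatment show offset peaks, we therefore need to count shared neighborhoods in both groups. Median filter, top-hat filter and threshold the channels, then slide a square window over them. Let m count mitochondrial pixels, p RalB pixels and u their union.

Balanced local amounts give min(m/p, p/m) near 1, regardless of overlap. The factor (m + p)/(2u) runs from 0.5 for separate masks to 1 for identical ones. Their product thus credits adjacency. Average it over windows containing both signals, and compare experiment means.

Since window width defines nearness, fix it on pilot controls. Since area and crowding affect the score, vary thresholds, count dropped windows and check distances against randomly repositioned puncta. This index is only lightly tested and cannot demonstrate contact.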